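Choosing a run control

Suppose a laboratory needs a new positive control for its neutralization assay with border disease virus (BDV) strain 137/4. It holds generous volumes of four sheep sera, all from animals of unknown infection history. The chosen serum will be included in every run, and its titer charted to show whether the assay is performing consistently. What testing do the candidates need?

The testing follows from the job the serum must do. When the aim is to identify which pestivirus infected a sheep, the choice of strains is critical. Antibodies to the Italian ovine pestivirus neutralize genotype 2 classical swine fever virus strongly, yet generally neutralize genotype 1 less well than BDV. A typing panel with genotype 1 alone therefore tends to suggest BDV, and needs genotype 2 from the beginning.

A run control is not used to identify anything. It needs only a consistent titer against the assay strain, and it can provide that whichever pestivirus raised its antibodies. Titration against BDV 137/4 alone is sufficient.

Titrate each candidate to endpoint against that strain in several independent runs, with the usual cells, virus dose and incubation conditions. Select a serum whose endpoint is clear, repeatable and comfortably inside the dilution range. Freeze it in small aliquots, label them with the titer against BDV 137/4, and put the control into service under the laboratory's normal acceptance rules.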